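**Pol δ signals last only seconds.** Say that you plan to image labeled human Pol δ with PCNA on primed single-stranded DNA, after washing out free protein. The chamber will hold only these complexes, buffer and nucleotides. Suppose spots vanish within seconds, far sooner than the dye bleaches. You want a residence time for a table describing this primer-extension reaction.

Brief signals arise because Pol δ–PCNA on its own releases DNA within seconds. That lifetime misleads when it is used to predict exchange in an SV40 replisome, where the polymerase stays for minutes, including pauses, alongside T-antigen. Your table describes the same helicase-free reaction that you are imaging, so the measurement applies directly.

Fit the dwell-time survival curve as usual, using S(t) = exp(−t/τ) for a single decay. Enter τ, with its uncertainty and buffer conditions, as the residence time on primed DNA.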